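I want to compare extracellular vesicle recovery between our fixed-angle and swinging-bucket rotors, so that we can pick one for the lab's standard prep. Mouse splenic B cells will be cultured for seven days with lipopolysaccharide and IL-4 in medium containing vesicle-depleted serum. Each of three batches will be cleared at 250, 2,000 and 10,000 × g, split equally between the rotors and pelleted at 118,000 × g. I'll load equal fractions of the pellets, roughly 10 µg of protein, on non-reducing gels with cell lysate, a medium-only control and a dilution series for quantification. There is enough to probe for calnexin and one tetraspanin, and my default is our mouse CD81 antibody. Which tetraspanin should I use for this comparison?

Let's start at the cell, since the marker has to get into the vesicles before either rotor can recover it. Mouse B cells express CD81 broadly, as part of the CD19 complex, and it sorts readily into small vesicles, so I'd expect it in your medium. CD9 depends more on subset and differentiation, while much of the CD63 sits in internal compartments, so neither offers an obvious gain. Seven days with LPS and IL-4 will change the population and could shift CD81 levels, but each batch is split after culture, so both rotors receive the same material.

What else could be in there? Depleted serum can still contain some bovine vesicles, but your medium-only control will show whether they contribute a band. There will also be dead cells by day seven. The clearing spins should remove most large debris, and calnexin will flag membrane contamination from the endoplasmic reticulum. Any vesicles lost during clearing are lost before the split.

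Then comes the pellet. Vesicles could stay in suspension, smear along the fixed-angle wall or leave with the supernatant, but those losses are exactly what you want to compare. Secreted immunoglobulin and serum protein may also pellet differently, which would distort things if you loaded equal protein. You're loading equal fractions, so the recovery difference is preserved.

On the gel, non-reducing conditions keep the disulfide-dependent epitope that many CD81 antibodies need. Could that secreted immunoglobulin mimic the band? Intact antibody runs at 150 kDa or above, well away from CD81. Free light chain, though, runs near 25 kDa, and the medium-only control wouldn't contain it. That only matters if your secondary recognizes mouse immunoglobulin, and antibodies against mouse CD81 are generally raised in another species. Switching to CD9, which is about the same size, wouldn't help anyway. Finally, roughly 10 µg is a reasonable load, and the dilution series will tell you whether the bands are in the quantifiable range.

So use your CD81 antibody, alongside calnexin, and run the comparison as planned.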